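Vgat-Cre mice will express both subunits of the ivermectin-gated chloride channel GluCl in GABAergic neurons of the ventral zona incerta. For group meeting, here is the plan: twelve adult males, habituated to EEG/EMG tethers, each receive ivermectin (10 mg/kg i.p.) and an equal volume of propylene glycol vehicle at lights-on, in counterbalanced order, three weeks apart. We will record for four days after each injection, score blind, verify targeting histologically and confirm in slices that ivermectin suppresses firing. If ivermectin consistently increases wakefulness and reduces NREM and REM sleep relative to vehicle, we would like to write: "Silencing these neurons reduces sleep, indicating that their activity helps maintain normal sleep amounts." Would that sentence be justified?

If these neurons help maintain sleep, silencing them should increase wakefulness after ivermectin relative to vehicle, with recovery as the drug clears. The plan is well placed to detect that. What matters for the proposed sentence is whether the same recordings could arise if the neurons had no role in sleep.

Injection stress, propylene glycol and time of day are matched between sessions, while habituation and blind scoring address tether disturbance and scorer bias. Ivermectin acts for days, but three weeks is a reasonable washout, and counterbalancing keeps order from masquerading as treatment. Histology and slice recordings will show whether the channel is in the right place and can suppress firing.

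The two sessions nevertheless differ in two ways: the targeted neurons are inhibited, and the whole animal is exposed to ivermectin. The drug also acts on native mammalian channels, including GABA-A, glycine and P2X4 receptors. P-glycoprotein limits its entry into the brain, but the experiment depends on some getting in, and 10 mg/kg is a substantial dose. Peripheral effects could also disturb sleep through discomfort. One might argue that off-target GABAergic action should sedate, making wakefulness the reassuring direction. However, reduced movement is not the same as EEG-defined sleep, and the net effect of a drug with several targets cannot be predicted from one of them.

Ivermectin may prove to have no effect on sleep by itself, but nothing here tests that. If it did reduce sleep, the change could be consistent across all twelve mice, follow the drug's time course, and coexist with perfect targeting and convincing slice data. Because every animal is meant to express GluCl, the design cannot tell the explanations apart.

The sentence would therefore not be justified as the plan stands. I would add one comparably sized group of Vgat-Cre males, prepared in the same way but without functional GluCl, and run them concurrently through the same ivermectin and vehicle crossover. The claim should rest on a direct test of the group-by-treatment interaction. If ivermectin reduces sleep more in the GluCl mice than in these controls, I would support the wording.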